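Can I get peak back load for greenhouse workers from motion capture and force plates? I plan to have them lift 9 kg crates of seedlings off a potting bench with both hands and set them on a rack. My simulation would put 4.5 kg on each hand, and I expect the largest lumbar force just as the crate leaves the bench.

Your expected peak falls right where the bench hands over the load. In simulated 15 kg box lifts, using mass alone inflates most such peaks by up to about a quarter and shifts their timing. Your crates differ, as do results between labs, so check a few lifts. If the vertical pelvis residual, the model's artificial balancing force, exceeds 5% of peak net external force at your peak, that value is unverified. Keep added mass for mid-lift, and get your peak by replacing it with readings from six-axis handle load cells.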